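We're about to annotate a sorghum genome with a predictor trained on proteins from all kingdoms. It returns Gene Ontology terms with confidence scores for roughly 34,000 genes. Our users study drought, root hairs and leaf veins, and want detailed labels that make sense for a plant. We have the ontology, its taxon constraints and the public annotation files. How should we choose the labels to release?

You will be drawing a boundary that rejects thousands of candidates unseen. If it rests on a property that only typical members have, the unusual members all end up outside. People mapping phosphorylation run into this when they list only sites that fit an antibody's advertised motif exactly. The antibody also binds imperfect fits, so their list comes up short.

Your tempting criterion is that a term should have no ancestor forbidden in plants. But some broad terms were defined around animals, and plant curators use their descendants anyway. Cutting below epidermis development takes out epidermal cell fate specification, which your root hair researchers need.

So work from the evidence upward:

- Gather experimentally supported terms from all green plants. Expect around ten thousand, whereas one crop gives far too few.
- Add plant-only terms and all ancestors, recording what brought each in.
- Examine the annotations behind every constraint conflict. Keep real plant biology, reject disguised computational predictions, and recompute the ancestors.
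- For each prediction outside the set, release the most specific allowed ancestor along every upward path, labelled as a hypothesis.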